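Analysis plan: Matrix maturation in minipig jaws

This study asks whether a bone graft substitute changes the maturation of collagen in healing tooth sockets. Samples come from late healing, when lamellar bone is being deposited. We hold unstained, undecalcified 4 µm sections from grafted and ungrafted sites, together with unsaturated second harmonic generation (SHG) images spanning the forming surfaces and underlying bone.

Regions will be classified by mineral before intensities are compared. We expect deep osteoid to give more SHG than mature bone while containing far fewer fibrils, possibly because mineral reduces the signal. Scoring maturity by brightness would therefore favor sockets with more unmineralized matrix.

Each imaged section will itself undergo calcium and phosphorus mapping, as neighboring sections cannot reliably locate a band roughly 8 µm wide. Osteocyte lacunae will anchor registration, because the outer edges may differ between images. Bordering matrix with SHG, negligible mineral and birefringence continuous with the lamellae will count as deep osteoid. Woven bone and superficial osteoid will be excluded, and surfaces without a deep layer will be tallied.

We will summarize (osteoid intensity − background)/(bone intensity − background) per animal, using adjacent regions of similar lamellar orientation. The calcium gradient, approximately 10 µm across, will be analyzed separately. Transmission electron microscopy will assess fibril content.

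The expectation of a ratio above one rests on little evidence, so we will first check it in ungrafted sites.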